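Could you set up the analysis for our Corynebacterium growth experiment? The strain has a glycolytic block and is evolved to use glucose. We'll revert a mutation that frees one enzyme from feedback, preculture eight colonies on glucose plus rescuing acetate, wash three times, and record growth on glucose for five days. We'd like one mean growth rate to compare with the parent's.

Leftover acetate shouldn't distort the rates after three washes. My concern is that a mean assumes the cultures still share a genotype, after a growth period that could reward losing it. Cells relieved of a burden tend to displace the rest, which may be why cloned bacterial immunity genes sometimes come back disabled.

In your precultures, glucose could favour new feedback-resistant mutants. Averaging their curves with flat ones would turn a complete dependence on the mutation into an apparently modest slowdown.

I can only suspect this in your organism. In enolase-deficient E. coli revertants, preculture with the test substrate probably enriches suppressors, and switching from glycerol to xylose prevents escape beyond five days. Before we fit anything, compare your medium with glucose-free ones, and choose whichever supports both strains, retains the parental phenotype and minimises escape. We'll then plot all eight cultures separately and flag any that grow for sequencing of the whole reverted gene.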